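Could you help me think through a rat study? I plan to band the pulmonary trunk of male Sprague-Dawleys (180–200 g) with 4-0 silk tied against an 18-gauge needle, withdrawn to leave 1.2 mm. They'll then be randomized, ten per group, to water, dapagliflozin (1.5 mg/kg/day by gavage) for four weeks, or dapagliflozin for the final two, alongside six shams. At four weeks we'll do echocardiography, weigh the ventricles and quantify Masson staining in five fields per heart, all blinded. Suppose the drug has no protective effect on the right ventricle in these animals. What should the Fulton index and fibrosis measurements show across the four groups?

All three banded groups should have a clearly higher Fulton index and more right ventricular fibrosis than the shams, with no meaningful difference between water, four weeks of dapagliflozin and two weeks. As rough estimates, expect a Fulton index of 0.25–0.30 in shams and 0.45–0.60 after banding. Collagen might occupy a few percent or less of the sham fields and several times that in banded hearts, depending on staining and thresholding.

The band is a fixed obstruction that becomes relatively tighter as these young rats grow. The right ventricle responds by hypertrophying and laying down interstitial and perivascular collagen, so its weight rises relative to the left ventricle plus septum. Dapagliflozin cannot widen the ligature, so without a protective effect on the myocardium, treated rats face the same load and remodel similarly on either schedule. They may gain less weight through urinary glucose loss, but the Fulton index is a ratio within the heart and should barely change. The banded groups will scatter and overlap, with fibrosis the noisier measurement.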